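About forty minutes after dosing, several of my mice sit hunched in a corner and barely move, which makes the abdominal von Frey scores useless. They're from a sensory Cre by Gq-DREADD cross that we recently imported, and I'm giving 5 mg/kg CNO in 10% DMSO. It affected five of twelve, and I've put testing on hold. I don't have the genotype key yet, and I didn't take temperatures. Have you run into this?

My best bet is that the five are your double-positive mice, reacting to widespread sensory neuron activation. A cross expresses the DREADD wherever Cre has ever been active, so dosing can cause pain, malaise or vagally driven hypothermia and bradycardia. Sedation from CNO converting to clozapine is next, and is possible at 5 mg/kg. The DMSO is a less likely contributor.

Keep testing paused and have your vet see the affected mice. Provide warmth and floor-level food, and follow your humane endpoints for labored breathing, unresponsiveness or failure to recover.

The quickest answer is to have a colleague match those five to the key, or genotype ear punches. If all are double-positive, it is almost certainly the DREADD. If controls are affected too, compare vehicle alone with CNO in controls.

Once cleared to restart, allow a week's washout and pilot 0.1, 0.3 and 1 mg/kg, stopping at the first hunching. If the driver is Piezo2-Cre, leave out double-positive females, as even these doses can dangerously impair their breathing. Use water-soluble CNO dihydrochloride in saline to eliminate the DMSO. Record temperature, posture and movement at baseline and every 15 minutes for the first hour, then until recovery. Log immobile mice as untestable, since scoring them as nonresponders would look like analgesia.

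If every effective dose also causes immobility, restrict expression by injecting a Cre-dependent AAV into the target organ of Cre-only mice.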